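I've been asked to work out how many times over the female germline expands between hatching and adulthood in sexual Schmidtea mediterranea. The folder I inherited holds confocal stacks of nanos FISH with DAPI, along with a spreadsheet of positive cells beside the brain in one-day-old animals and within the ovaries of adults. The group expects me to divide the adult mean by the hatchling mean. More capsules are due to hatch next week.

These numbers come from someone marking every cell that makes nanos RNA, and beside a hatchling's brain that includes two populations. Germ cells also express piwi-1. The others, around 60%, lack it and are probably somatic. In adult ovaries, most nanos-positive cells really are germ cells. My denominator is therefore about 2.5 times too large, and simple division would give only about two-fifths of the true expansion.

I need a new baseline, so I'll stain next week's one-day-olds for nanos and piwi-1 in separate channels, with DAPI. I need both, because piwi-1 also labels neoblasts. I considered klf4l, but requiring it would lose nearly half the female germ cells, and accepting either klf4l or nanos would leave the excess intact.

I'll take confocal stacks, leave out the eyes, and keep the anteroventral and dorsolateral regions apart. After judging each channel on its own, I'll accept a cell only if both signals wrap the same nucleus in one section. A projection could lend it a neighboring neoblast's signal. Each animal gets a double-positive total, with nanos-only cells in another column.

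Before trusting any exclusions, I must see piwi-1 in nearly all dorsolateral nanos-positive cells, since the male region has no such overcount. Neoblasts at my scoring depth should be clear too. Otherwise, I'll suspect weak detection and fix the stain.

To rescue the spreadsheet, I'll multiply each hatchling count by the fraction of anteroventral nanos-positive cells that carry piwi-1, taking the uncertainty from variation among animals. Expansion is then the adult mean divided by the corrected hatchling mean. Until I have that fraction, I can use 0.4 and call the answer an estimate, as the value is thinly supported. It must stay away from the adult counts. For those, I'll confirm that scored cells lie within the ovary, because ventral yolk progenitors express all three markers.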